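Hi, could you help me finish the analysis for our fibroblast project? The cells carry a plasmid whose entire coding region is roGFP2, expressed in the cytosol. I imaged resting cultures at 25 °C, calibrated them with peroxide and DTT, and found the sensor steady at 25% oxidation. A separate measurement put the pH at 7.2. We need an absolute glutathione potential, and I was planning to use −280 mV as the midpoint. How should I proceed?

Go ahead with that midpoint. It becomes a problem when glutaredoxin is fused to the sensor's N-terminus, which can lower the midpoint by roughly 10 mV. Your plasmid encodes roGFP2 alone, so the usual value applies. The cells' own glutaredoxins help it equilibrate without moving its midpoint.

Calculate E = −280 + 12.85 ln(0.25/0.75) − 59.16(7.2 − 7), which gives about −306 mV. Your oxidation level is within the dependable range of roughly 10–90%. Report the potential together with the midpoint and pH you used.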